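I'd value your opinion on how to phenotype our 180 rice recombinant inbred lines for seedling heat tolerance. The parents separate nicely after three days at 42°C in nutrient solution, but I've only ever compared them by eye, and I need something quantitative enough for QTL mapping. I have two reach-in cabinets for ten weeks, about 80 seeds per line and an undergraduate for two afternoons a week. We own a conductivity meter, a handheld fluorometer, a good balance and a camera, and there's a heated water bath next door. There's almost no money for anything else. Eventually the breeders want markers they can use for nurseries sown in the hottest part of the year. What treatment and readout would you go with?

I'd keep your 42°C treatment and measure survival and shoot fresh weight after seven days' recovery, relative to unheated controls. Recovery is closest to what nurseries need, and weighing is quick. Photograph everything for green area as well.

Spend two weeks piloting two, three and four days on the parents and a dozen lines, choosing the duration that spreads them most. Shoots can dehydrate at 42°C even with submerged roots, so also compare the parents at about 65% and near-saturated humidity. A smaller gap in humid air suggests you'd partly be mapping water retention.

Then run three replicates at nursery-like humidity, each with eight heated and eight control seedlings per line, leaving spare seed. Stagger batches, randomise positions, include both parents in every tray and swap cabinets between runs. Monitor solution temperature, match humidity between cabinets, and map means adjusted for tray and run.

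Leakage is too laborious for 180 lines, so reserve it and Fv/Fm for the extremes. Validate the markers in a hot-season nursery.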